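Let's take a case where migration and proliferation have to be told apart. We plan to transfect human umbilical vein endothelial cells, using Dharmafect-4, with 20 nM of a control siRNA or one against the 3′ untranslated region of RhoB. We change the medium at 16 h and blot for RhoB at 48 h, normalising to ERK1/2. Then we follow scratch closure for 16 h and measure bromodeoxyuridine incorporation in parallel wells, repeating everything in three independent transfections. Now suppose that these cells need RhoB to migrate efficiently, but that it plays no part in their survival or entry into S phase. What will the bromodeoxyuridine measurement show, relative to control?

Let's follow the bromodeoxyuridine. It enters through nucleoside transporters, is phosphorylated by thymidine kinase and goes into DNA during S phase. Unincorporated label washes away, and we detect what remains after fixation and denaturation. We have no particular reason to expect RhoB loss to alter uptake or detection, and by our assumption it leaves S-phase entry alone.

Could labelled cells get left behind? Rho proteins influence adhesion, so we might lose knockdown cells during washing. However, that would take substantial detachment, and slower crawling hardly implies it. Survival is unchanged, and both groups receive the same lipid and siRNA dose, so similar numbers should reach the reading. Slower closure could also keep cells contact-inhibited, but we are labelling parallel wells, and even if those were scratched, only a narrow border would be affected.

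Now let's follow the siRNA. If it also silenced RhoA or RhoC, it could disturb the cell cycle and we would blame RhoB. That would require substantial knockdown of those relatives. Their close similarity lies in the coding sequence, whereas we are targeting the divergent 3′ untranslated region, so shared silencing is unlikely. A chance seed match is possible with any siRNA, but nothing here suggests one strong enough to shift DNA synthesis.

We should therefore see bromodeoxyuridine incorporation about equal to control, a ratio near 1, alongside reduced RhoB on the blot and slower scratch closure. That combination supports a migration defect that reduced proliferation does not explain.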